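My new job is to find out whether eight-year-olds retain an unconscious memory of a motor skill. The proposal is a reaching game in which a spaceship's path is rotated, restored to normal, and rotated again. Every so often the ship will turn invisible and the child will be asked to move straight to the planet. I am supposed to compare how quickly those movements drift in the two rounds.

In adults, such probes can drift faster in round two even as the aftereffect gets smaller. The support is statistically weak and comes from looking back at data, but I'll assume children pose the same risk, so faster drift won't establish unconscious savings. Normal feedback between rounds also dampens adults' later adaptation. I'll therefore fix the ship's path 15° off target, tell the children to ignore it, and finish both rounds with an invisible-ship block. Other children will play just one round, after matched normal practice, as my comparison.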